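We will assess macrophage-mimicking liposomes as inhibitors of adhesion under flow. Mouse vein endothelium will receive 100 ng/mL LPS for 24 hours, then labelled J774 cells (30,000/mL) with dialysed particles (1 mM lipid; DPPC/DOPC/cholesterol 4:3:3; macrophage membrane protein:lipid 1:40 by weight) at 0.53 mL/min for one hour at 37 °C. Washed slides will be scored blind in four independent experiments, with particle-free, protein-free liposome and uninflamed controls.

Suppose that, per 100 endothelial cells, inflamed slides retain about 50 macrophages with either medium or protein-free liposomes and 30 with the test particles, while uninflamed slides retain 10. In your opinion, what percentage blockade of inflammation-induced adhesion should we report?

The relevant denominator is the adhesion caused by inflammation. Uninflamed slides retain 10 macrophages per 100 endothelial cells and inflamed slides retain 50, so LPS adds 40. With the test particles, 30 remain, which is 20 above baseline.

Could the reduction reflect cell injury from 1 mM particles? Protein-free liposomes deliver the same lipid dose for the same time and leave adhesion at 50, which argues directly against that. Toxicity would have to come from the protein component, yet this is only roughly 16 µg/mL of macrophage membrane protein, in dialysed vesicles of well-tolerated neutral lipids, applied for one hour. Damage sufficient to explain the drop is unlikely, and the same control attributes the inhibition to incorporating the proteins.

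Blockade is therefore (50 − 30)/(50 − 10) × 100. Dividing by 50 instead would give 40%, the reduction in total adhesion including baseline. Calculate the value within each of the four experiments and present the mean with its confidence interval. On these figures, you should report 50% blockade of inflammation-induced adhesion.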